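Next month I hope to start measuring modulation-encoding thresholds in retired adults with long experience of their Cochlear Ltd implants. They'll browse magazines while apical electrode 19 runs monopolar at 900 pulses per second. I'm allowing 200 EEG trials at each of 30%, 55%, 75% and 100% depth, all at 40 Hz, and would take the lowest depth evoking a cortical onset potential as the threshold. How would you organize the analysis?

Give every trial two analyses. In adults on your configuration, the onset potential usually goes undetected from 25% to 75%, although most show continuous neural following at 50–75%. Ignoring this steady-state response would put your thresholds too high.

Record at 262.144 kHz from the mastoid across from the implant, referenced to Cz. Bridge each pulse with a straight line from 100 µs before onset to 900 µs after. Use Hotelling's T² at 0.05 on both the modulated segments' complex 40-Hz coefficients and the onset waveform filtered below 14 Hz.

Then establish that each person's 40-Hz signal is neural. Add full-depth runs at 34, 37, 40 and 43 Hz, each with 300 epochs lasting 1.024 seconds. Latency in seconds equals the slope of unwrapped phase lag, in degrees per hertz, over 360. Look for 30–50 ms, since implant artifact has almost no delay. Where only the steady-state response survives, start by trying its lowest significant depth as a ceiling on the encoding threshold, without claiming perception.

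*"How dependable is that, and what's my fallback?"*

Expect detection in around four-fifths of users at 50–75%. Some have very weak following despite clear onset potentials, and some retain artifact. Use the onset potential where it is present, and measure the threshold behaviorally where neither response is usable.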